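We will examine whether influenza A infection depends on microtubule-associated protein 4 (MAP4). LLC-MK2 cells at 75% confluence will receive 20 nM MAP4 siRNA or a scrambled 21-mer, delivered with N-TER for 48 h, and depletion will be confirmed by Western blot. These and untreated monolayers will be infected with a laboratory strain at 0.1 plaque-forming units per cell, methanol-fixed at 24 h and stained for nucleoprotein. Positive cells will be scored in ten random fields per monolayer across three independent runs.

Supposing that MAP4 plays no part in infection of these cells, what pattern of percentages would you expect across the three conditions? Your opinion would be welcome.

I start with what the stain reports: cells that have made enough nucleoprotein to be seen at 24 hours. Incoming virions contribute too little at this dose to mimic that, so I am counting productive viral gene expression. At 0.1 plaque-forming units per cell, about 10% of cells should be infected initially. Particles that express nucleoprotein without forming plaques will raise that, as will secondary spread, particularly if trypsin is present.

Could transfection shift the count without MAP4 being involved? The peptide carrier might disturb endosomal entry, or the duplex might induce interferon. To mislead me, either would have to change susceptibility beyond the usual variation between runs. A 21-mer at 20 nM is generally a weak trigger in a kidney epithelial line, and the carrier was applied two days before infection, so I expect little effect. Any shared effect would also appear in the scrambled control, lowering both transfected groups together.

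I also wonder whether MAP4 depletion could slow growth, changing the virus dose per cell. Starting at 75% confluence, all groups should be near confluence by infection, and scoring percentages absorbs much of any small difference.

So if MAP4 plays no part, I expect about the same percentage of positive cells in untreated, scrambled and MAP4 siRNA monolayers, despite clear depletion on the blot. The shared level might be roughly 10 to 30% with limited spread, and higher with efficient spread. Both transfected groups could sit slightly below untreated, but MAP4 siRNA should match scrambled, which is the deciding comparison.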